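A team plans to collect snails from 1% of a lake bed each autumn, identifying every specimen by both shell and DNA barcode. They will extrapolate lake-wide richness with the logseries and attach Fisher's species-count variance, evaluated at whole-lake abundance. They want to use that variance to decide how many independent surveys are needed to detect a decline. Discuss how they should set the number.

Model answer: Misidentification is the obvious concern, but two independent identifications of each specimen largely dispose of it.

The weakness is that precision is being calculated at a scale far beyond the one observed. Doing so omits the uncertainty of scaling up, and any power calculation inherits the omission. The team would schedule too few surveys and could mistake noise for species loss.

Fisher's variance approaches α ln 2, with α the diversity parameter, whatever fraction is collected. For logseries extrapolation from 1%, actual standard errors are about three to five times larger. If that carries over to these snails, the required replication is about nine to twenty-five times greater.

From pilot counts of s species and n individuals, they should solve s = α ln(1+n/α). Using collected area a and lake area A gives ω = aα/n, S = α ln(1+A/ω), U = S−s, x = a/(a+ω) and X = A/(A+ω). Then Var(S) ≈ U + (U/α−X+x)² × α/(s/α−x). They should check this against the spread of refitted simulated surveys, and base the number of surveys on it.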